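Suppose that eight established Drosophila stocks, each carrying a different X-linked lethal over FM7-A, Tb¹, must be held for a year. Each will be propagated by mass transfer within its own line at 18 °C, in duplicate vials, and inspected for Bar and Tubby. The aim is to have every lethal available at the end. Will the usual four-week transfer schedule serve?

Relying on a standard strain invites the question of what else it carries, because hidden rearrangements can defeat plans based on the written genotype. FM7-A has one. It is an X;4 translocation, whose males survive only with an unmarked fourth bearing the X tip and rDNA. Making another fourth homozygous kills them, and schedules based on Mendelian yields can fall short.

That trouble arises when a scheme replaces the fourth, depends on progeny ratios or tests a function that the piece supplies. These lines will only breed among themselves. Every balancer father necessarily has both pieces, so both are passed on in each generation, and routine X balancing works.

Keep the duplicate vials, transfer them every four weeks, and, as with any X balancer whose homozygous females are fertile, make sure that each transfer includes plenty of heterozygous females, recognisable by their kidney-shaped eyes.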